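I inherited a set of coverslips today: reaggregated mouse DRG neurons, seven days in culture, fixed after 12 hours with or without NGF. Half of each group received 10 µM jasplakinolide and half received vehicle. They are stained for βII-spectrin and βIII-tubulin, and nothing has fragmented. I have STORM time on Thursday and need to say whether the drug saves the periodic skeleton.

A quick score of bright stretches would overstate the rescue. This dose preserves most rings but strips spectrin from some stretches, while withdrawal leaves it present and disordered.

I'll pick single axons in the tubulin channel, from about 3 mm out to 40 µm short of the tip. Healthy proximal axons seem weakly periodic, which I'll check in controls. Widefield images will give occupancy, meaning spectrin-positive centerline length over total length. Separately, I'll autocorrelate 1,900 nm STORM segments and subtract the 95 nm trough from the 190 nm peak, both including and excluding empty segments.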